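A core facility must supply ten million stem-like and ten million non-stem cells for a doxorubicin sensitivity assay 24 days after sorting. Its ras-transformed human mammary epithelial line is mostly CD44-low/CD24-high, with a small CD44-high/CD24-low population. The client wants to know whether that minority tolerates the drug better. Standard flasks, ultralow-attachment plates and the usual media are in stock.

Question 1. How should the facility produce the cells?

Grow both fractions on adherent plastic in complete medium containing 10% serum, where they can retain their phenotypes for about a month. First sort each to greater than 99.5% purity. Plate them in 1:1 DMEM:F12 made up with 10% foetal calf serum, 0.5 µg/mL hydrocortisone, 10 µg/mL insulin, 10 ng/mL EGF and penicillin/streptomycin. Include 1 µg/mL puromycin only if the line is resistant. No optimal seeding density or split interval is established, so measure how fast each fraction grows and schedule accordingly.

Question 2. A technician fears that serum will cause state switching and proposes filling the flasks with mammosphere medium. What would probably follow?

The comparison would lose both of its arms. In serum-free MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol, attached stem-like cells multiply but also produce epithelial-looking CD44-low/CD24-high cells by day 14, even after a very clean sort. Sorted non-stem cells fail to survive. The medium looks protective in suspension mainly because non-stem cells are eliminated there. On plastic, it is best kept for testing differentiation capacity.

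Question 3. What checks are needed before the drug results can be trusted?

Support for this approach is limited and other laboratories have had mixed outcomes. Serum may not be the decisive ingredient, and other serum-free formulations might work. The facility should therefore begin with a 14-day test of both fractions in each medium under consideration, assessing viability, markers and morphology.

During expansion, it should measure CD44 and CD24 every week and on dosing day, drawing gates from the parental line. Stem-like cultures should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. Epithelial islands or climbing CD24 call for a review of the medium before any new sort.

Finally, it should seed separate aliquots at 5,000 cells per well in ultralow-attachment 96-well plates, dissociate them after seven days and reseed. Stem-like cells should rebuild spheres, and non-stem cells should yield nothing beyond tiny clusters.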